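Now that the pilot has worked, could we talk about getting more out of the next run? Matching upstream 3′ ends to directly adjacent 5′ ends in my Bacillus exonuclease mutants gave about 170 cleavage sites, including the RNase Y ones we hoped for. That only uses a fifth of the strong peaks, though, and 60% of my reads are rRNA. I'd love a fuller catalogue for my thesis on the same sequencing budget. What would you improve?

I would deplete the rRNA first. Going from 60% to 10% gives you about 2.25 times as many useful reads on the same budget. Use probes matched to Bacillus, adding oligos against your pilot's commonest rRNA fragments. Bead capture is the safer choice for end mapping. RNase H is cheaper at scale, but ligate your adapters first so that off-target cuts aren't captured.

Depth won't rescue most unpaired strong peaks, because their partners are often trimmed or degraded. Reanalyse the pilot by plotting distances between 3′ and 5′ ends, then allow gaps of perhaps five bases wherever pairing exceeds a shuffled background. Also clip untemplated A tails, and set aside transcription starts and terminators, which need no partner.

Spend the recovered reads on an rny deletion or depletion in your 5′ end mapping strain, with at least two replicates. Peaks that disappear relative to transcript abundance can then be called RNase Y-dependent without a partner. Treating an aliquot with T4 polynucleotide kinase before ligation would also reveal cuts leaving 5′ hydroxyls and 3′ or cyclic phosphates, such as EndoA's. Omit ATP when dephosphorylating the 3′ ends. In B. subtilis lacking RNase J1, EndoA products can be trimmed to monophosphates two bases downstream, sometimes four or more, so check your unpaired 5′ peaks for its UACAU motif there. Place those cuts using the kinase-treated ends.

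For the thesis, report exact pairs, near pairs and genetically supported single ends as separate tiers, using recovery of your 170 sites to check each change.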